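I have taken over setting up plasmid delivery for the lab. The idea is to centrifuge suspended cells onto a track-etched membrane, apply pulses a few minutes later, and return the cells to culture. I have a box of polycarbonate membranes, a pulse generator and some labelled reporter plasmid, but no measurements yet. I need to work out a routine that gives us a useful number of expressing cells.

My biggest decision is the surface. I could easily assume that spinning presses cells tightly onto anything, but bare, PVP-coated and even fibronectin-coated polycarbonate can deliver next to nothing on this timescale. Alumina works far better, probably because cells adhere and seal sooner.

1. I will start with 200 nm nominal pores at about 0.6% porosity. Wider pores risk more death, and sparser ones reach fewer cells. Porosity fraction × (cell diameter / pore diameter)² gives about 15 pores under a 10 µm cell.
2. I will add about 12 nm of alumina by atomic layer deposition at 90 °C, narrowing the pores by about 24 nm.
3. I will spin down about 2,700 cells/mm² at 200g for one minute and place the membrane on 0.2 mg/ml labelled plasmid in water.
4. With electrodes 0.5 mm apart, I will apply two 40-second trains of 28 V, 200 µs pulses at 40 Hz.
5. I will pilot any other surface at our real spin-to-pulse delay, with alumina as the positive control, and measure the label immediately. If uptake is poor, I will look for clumping over the next few hours before touching the voltage.
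6. I will reseed a known number and measure expression and absolute counts at 48 hours, alongside untreated cells and cells pulsed without plasmid. Viability staining alone would overlook detached cells.

If plasmid lowers the counts, I will try less, accepting that more cells may go untransfected. If I need greater immediate delivery, alumina nanostraws with an alumina-coated floor are an option, though I must watch for cell loss.

This guidance rests on INS-1 cells alone, the sealing explanation is inferred, and the link between dose and toxicity is only correlational. The fibronectin evidence is slight and does not apply to cells grown on membranes for hours. My own pilot must establish our efficiency.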